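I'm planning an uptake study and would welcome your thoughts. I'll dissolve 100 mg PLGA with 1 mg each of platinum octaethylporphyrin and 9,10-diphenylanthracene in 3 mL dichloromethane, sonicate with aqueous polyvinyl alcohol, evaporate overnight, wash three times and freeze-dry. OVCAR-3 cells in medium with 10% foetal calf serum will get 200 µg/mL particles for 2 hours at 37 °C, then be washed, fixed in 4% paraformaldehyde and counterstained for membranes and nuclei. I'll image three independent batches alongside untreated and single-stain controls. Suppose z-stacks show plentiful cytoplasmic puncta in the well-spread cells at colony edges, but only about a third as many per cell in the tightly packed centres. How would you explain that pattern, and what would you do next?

The pattern most likely reflects a real difference in uptake caused by cell packing. Spread edge cells expose much more membrane to the medium and have free, ruffling margins that endocytose actively. Central OVCAR-3 cells present a small apical surface, and their junctions restrict access to the sides and base. That can readily give a threefold difference per cell.

Particle toxicity would have to impair the central cells selectively to explain this, yet they share the same medium and take up less. Two hours with washed PLGA at 200 µg/mL is also a mild exposure, with at most about 2 µg/mL of each dye, largely held in the polymer.

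Next, I would count internal puncta through whole cell volumes, plot them against distance from the colony edge, and normalise to exposed cell area for each batch. Then compare sparse, confluent and scratched monolayers, where uptake should rise along the new edge. If normalising removes the gap, geometry is sufficient, while any remainder points to lower endocytic activity in crowded cells.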